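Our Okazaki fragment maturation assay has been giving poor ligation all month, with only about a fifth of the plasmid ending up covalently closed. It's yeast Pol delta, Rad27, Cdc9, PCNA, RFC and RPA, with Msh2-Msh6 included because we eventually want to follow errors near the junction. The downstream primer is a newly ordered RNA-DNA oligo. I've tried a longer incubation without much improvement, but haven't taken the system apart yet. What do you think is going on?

My best bet is incomplete processing of the new primer, since a plateau suggests junctions that can't be ligated. In order, I'd suspect:

- The oligo is faulty or poorly annealed. Check its mass and order sheet for blocking modifications, then reanneal or repurify. A missing 5′ phosphate shouldn't matter, because Rad27 cleavage creates one.
- Rad27 is weak, leaving RNA or long, RPA-coated flaps. Try a fresh aliquot and less RPA, with Dna2 as a fallback.
- Cdc9 or ATP has deteriorated. Replace both, using 1 mM ATP.
- Msh2-Msh6 is suppressing Pol delta strand displacement by binding PCNA, which needs no mismatch recognition. This may matter less with Rad27 present, but try PCNA trimer in molar excess over Msh2-Msh6.

Run an all-DNA primer and a reaction without Msh2-Msh6 alongside your usual one, then treat half of each purified product with T4 ligase and compare on ethidium agarose. Rescue by T4 implicates ligation, while rescue by the DNA primer implicates the oligo or RNA removal.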